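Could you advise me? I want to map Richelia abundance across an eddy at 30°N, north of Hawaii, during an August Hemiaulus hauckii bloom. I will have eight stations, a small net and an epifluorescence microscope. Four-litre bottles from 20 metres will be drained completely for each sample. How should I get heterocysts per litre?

Most people would worry about chains settling in the bottle, but draining it completely takes care of that.

I would think about recognition. When a total rests on a signal that only some forms give, the rest drop out. The stain IB4, for instance, shows round microglia in mixed brain cultures but can miss branched ones.

The standard signal for Richelia is orange fluorescence on a filter. Yours may shine only red, as the host chloroplasts do, and be lost against the membrane. Your map could show a hole where symbionts are most plentiful.

Get host densities from the filtered bottles. At each station, also tow gently, count living hosts on glass, then lightly crush them and tease them open. Let red emission through, and count every trichome bearing a terminal heterocyst. Multiply host density by prevalence and by heterocysts per positive host, stating that you assume the tow represents 20 metres.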